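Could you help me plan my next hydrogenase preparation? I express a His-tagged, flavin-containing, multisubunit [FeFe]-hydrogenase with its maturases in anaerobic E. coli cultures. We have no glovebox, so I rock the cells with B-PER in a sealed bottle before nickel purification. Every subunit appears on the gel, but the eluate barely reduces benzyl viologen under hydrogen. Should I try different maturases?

Change the extraction first. Detergent lysis can leave such a complex purifiable but tens of times less active. You can sonicate without a glovebox by saturating buffers with nitrogen and flushing pellets, suspensions and extracts with argon.

1. Resuspend each litre's cells in 10 mL of 50 mM Tris-HCl (pH 7.5), 150 mM NaCl, 25 mM imidazole, 1 mM dithiothreitol and 2 mM flavin mononucleotide (FMN), with lysozyme and DNase I.
2. Sonicate under argon below 10 °C at about 20% amplitude, alternating 5 seconds on and off, until protein release plateaus.
3. Centrifuge in sealed tubes at 20,000 × g for 20 minutes at 4 °C. Load promptly onto nickel resin equilibrated without FMN.
4. Measure activity per milligram in extract and eluate, with nitrogen controls.

The evidence rests on one enzyme and cannot separate detergent damage from oxidation or cofactor loss, so adopt the buffer too. Some hydrogenases reportedly fade faster without fresh dithionite. If your resin tolerates it, compare buffers with and without it.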